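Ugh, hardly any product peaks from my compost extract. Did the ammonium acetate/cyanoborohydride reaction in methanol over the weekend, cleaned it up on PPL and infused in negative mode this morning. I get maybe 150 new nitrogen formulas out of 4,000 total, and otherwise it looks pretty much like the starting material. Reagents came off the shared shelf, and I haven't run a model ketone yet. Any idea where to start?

Start with the model ketone, because my first suspect is damp or degraded reagents. Both salts are hygroscopic, so shared bottles often go off, and water works against imine formation. Run it overnight with the shelf reagents and with fresh ones in dry methanol. Choose something easy to see by electrospray, such as 4-phenyl-2-butanone, whose amine shows well in positive mode. For each vial, use about 2 mg of substrate, 40 mg of ammonium acetate and 7 mg of cyanoborohydride in 1 mL. If only the fresh set works, you have your answer.

Meanwhile, infuse today's sample and the starting material in positive mode. Negative mode underrepresents amines, so you may have more product than you think. Compost is also rich in nitrogen, and many products will land on formulas that were already there. Look for intensity gains 1.0316 Da above likely parents as well as new formulas. Gains at 2.0157 Da suggest that the reductant is active but is making alcohols.

Check your dose too, since too much reagent can weaken labeling just as too little does. The amounts above are a good start for 2 mg of extract. The optimum may differ for compost, so if yours were severalfold off, rerun at that dose with a lower and a higher one alongside.

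If the model works with both sets and positive mode shows little, look at the extract. Leftover water, acid or alkali can stall the reaction, so desalt it on PPL first, dry it thoroughly and check that it dissolves. A drop of the reaction mixture on wet pH paper should read about 6 to 7. Allow an hour before adding the reductant, and try 50 °C or a week of stirring for sluggish ketones. Longer reactions cost carbon recovery, and 3 Å sieves can too, often for little gain.

Cleanup is the last suspect, since small protonated amines can pass through PPL at pH 2. Keep the flow-through next time and recover them on a mixed-mode cation exchanger. Acidify and load in the hood, because leftover reductant releases hydrogen cyanide.

Should all that leave you near 150, try sodium borodeuteride on a fresh aliquot, which marks reducible carbonyls regardless of native nitrogen. If that also labels little, your extract probably has few accessible ketones.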